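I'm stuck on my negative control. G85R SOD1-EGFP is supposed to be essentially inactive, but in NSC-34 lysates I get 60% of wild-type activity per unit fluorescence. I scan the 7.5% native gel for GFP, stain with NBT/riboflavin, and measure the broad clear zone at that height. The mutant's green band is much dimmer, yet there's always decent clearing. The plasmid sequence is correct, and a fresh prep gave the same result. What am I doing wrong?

Most likely you're measuring endogenous mouse SOD1. On 7.5% Tris-glycine gels it runs too close to SOD1-EGFP for accurate densitometry, and it's invisible in the GFP scan. Dividing that constant clearing by a dim green signal makes a dead mutant look active. Less likely, mouse SOD2 is overlapping, the fusion is pairing with active mouse SOD1, or your wild-type clearing has plateaued, inflating the mutant's relative value.

Run untransfected, wild-type and G85R lysates at equal protein (about 30 µg) on duplicate gels, including twofold dilutions of wild type. Soak one gel in 5 mM hydrogen peroxide for 30 to 60 minutes and rinse before staining. This inactivates SOD1 but spares SOD2, so check that the endogenous SOD1 band disappears.

- If the zone appears in untransfected cells and is peroxide sensitive, it's mouse SOD1. Switch to SOD1-tdTomato, which separates well enough to quantify, and confirm that the untransfected lane is blank at its position. Keep EGFP for imaging and denaturing immunoblots.
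- If it survives peroxide, it's SOD2. Try a longer run on a 10% or gradient gel, and measure only clearing that is resolved from both mouse enzymes and overlays the green band.
- If it appears only after transfection and is peroxide sensitive, suspect heterodimers or some real activity, which metallated G85R can have. Knocking down mouse SOD1 distinguishes these.
- If wild-type clearing barely falls with dilution, load less and read activity from the dilution curve.

If the bands won't separate, capture the EGFP fusion on anti-GFP beads and use a WST-1 assay, normalized to bead fluorescence. That removes free mouse SOD1 and SOD2, though heterodimers can remain. Include EGFP alone as your blank.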